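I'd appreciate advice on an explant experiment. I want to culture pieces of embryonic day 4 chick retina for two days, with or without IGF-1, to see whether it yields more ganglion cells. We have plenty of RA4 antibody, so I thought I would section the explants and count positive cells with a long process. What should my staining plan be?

Use RA4 only as a readout of mixed precursors and young neurons. In the embryo's central retina on days 5–6, it labels precursors of every neuronal class, and by day 6 it misses most ganglion cell bodies. The overlap hasn't been established in culture, but treat your explants the same way. A long process won't identify the class, and a general boost to neurogenesis could pass for the result you want.

Take explants from the same retinal position in stage-matched embryos. Then try Islet1 at 1:50 with Prox1 at 1:5,000, dropping Prox1-positive horizontal cells from the Islet1 count. Your cultures will reach roughly day 6, so also stain for choline acetyltransferase and drop those cells. They are early cholinergic amacrine cells, which express Islet1 but neither Prox1 nor AP2α.

Since this estimate's accuracy is unproven, co-stain for Islet1 and AP2α in each condition to look for other amacrine cells. If the two labels are separate, compare your estimates as they stand. If they overlap, recount both conditions with AP2α-positive cells excluded too.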